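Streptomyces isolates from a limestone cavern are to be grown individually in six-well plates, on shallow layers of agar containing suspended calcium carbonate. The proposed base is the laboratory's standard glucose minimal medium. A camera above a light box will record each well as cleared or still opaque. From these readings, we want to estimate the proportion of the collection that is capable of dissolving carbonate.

A well clears when its strain both has the capacity and expresses it. Let p be the capable fraction, and e the share of those strains active on a given medium. The observed fraction is then

f = p × e.

Taking f as p assumes that e = 1. Glucose seems to favour this by supplying acid, and on dilute nutrient agar it can help. On minimal medium, however, it can suppress clearing, pushing e below one half. Replicate wells share that bias, so the medium itself must change.

Therefore, make the primary wells from minimal agar with 2 g/l CaCO₃ and no added sugar. Because a few strains may need sugar, give each isolate a partner well containing 5 g/l glucose. Incubate for four weeks at 28°C beside uninoculated wells.

Among N isolates, let a clear both wells, b only the sugar-free well, and c only the glucose well. It follows that

p ≥ (a + b + c)/N.

The original design loses all b strains. Evidence for suppression is limited, so assume no value for e, and compare b with c to find the effect's direction in your collection.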